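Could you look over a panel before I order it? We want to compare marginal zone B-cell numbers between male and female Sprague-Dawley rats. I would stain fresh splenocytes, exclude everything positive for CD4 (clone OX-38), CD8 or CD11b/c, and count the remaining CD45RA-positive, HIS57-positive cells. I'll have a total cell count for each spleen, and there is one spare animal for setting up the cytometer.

Use the spare animal to test whether your exclusion removes the cells you want. In some rats, most marginal zone B cells bear CD4, often as brightly as CD4 T cells, so excluding it loses about half or more. This has not been established for Sprague-Dawley, which makes your own stain the deciding evidence.

Stain unseparated splenocytes with OX-38, CD45RA, HIS57 and TCR, keeping CD4 in its own channel and including an isotype control. Exclude doublets, gate CD45RA-positive, HIS57-positive cells, and compare their CD4 signal with the control and with T cells.

If they stain, take CD4 out of the dump. The first replacement to try is CD3 or TCR, alongside your CD11b/c. If they are negative while T cells stain, repeat with OX-35. If they are negative again, CD4 exclusion is probably safe for your material.

Should you need to commit to a panel before testing, assume the cells carry CD4 and order CD3 or TCR in its place.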